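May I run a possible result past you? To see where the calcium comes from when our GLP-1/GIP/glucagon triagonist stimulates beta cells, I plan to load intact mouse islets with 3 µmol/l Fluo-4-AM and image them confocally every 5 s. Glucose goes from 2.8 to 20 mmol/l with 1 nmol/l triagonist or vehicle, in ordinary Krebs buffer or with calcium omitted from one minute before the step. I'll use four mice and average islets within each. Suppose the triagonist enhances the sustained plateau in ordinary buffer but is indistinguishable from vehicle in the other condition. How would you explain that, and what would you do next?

I first ask what differs between the buffers besides calcium entry. Omitting calcium also starts to drain the endoplasmic reticulum, which could hide release triggered by the triagonist. To erase an early response, though, the stores would have to be largely empty by the step. After one minute without a chelator, with calcium still washing out of the islet, that seems unlikely. Depletion will matter more later, but a finite store could hardly sustain a plateau for many minutes without refilling anyway. I would therefore inspect the first few minutes for a transient, separately from the plateau.

My other concern is that omitting calcium removes the glucose-evoked rise itself. Subtracting vehicle doesn't cancel that change if the drug works by amplifying the rise. Incretin signalling through cAMP can sensitise calcium-induced calcium release, which would disappear along with its trigger even if the stores stayed full. To overturn an influx explanation, that release would have to supply most of the extra sustained signal. I would expect it mainly to add spikes, since the plateau largely reflects the balance between entry and extrusion across the plasma membrane.

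So I would conclude that the enhancement requires extracellular calcium, most likely because the triagonist increases electrical activity and entry through voltage-gated channels, although a contribution from stores remains possible. Next I would add nifedipine during an established plateau, expecting it to collapse, and repeat the comparison in ordinary calcium after thapsigargin pretreatment, with its own vehicle control. Enhancement that survives thapsigargin would show that store release is unnecessary. A carbachol pulse in parallel calcium-free islets, at the time of the step and again later, would show how long the stores remain releasable. Membrane potential and calcium current recordings would then distinguish greater depolarisation from a direct effect on the channels.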